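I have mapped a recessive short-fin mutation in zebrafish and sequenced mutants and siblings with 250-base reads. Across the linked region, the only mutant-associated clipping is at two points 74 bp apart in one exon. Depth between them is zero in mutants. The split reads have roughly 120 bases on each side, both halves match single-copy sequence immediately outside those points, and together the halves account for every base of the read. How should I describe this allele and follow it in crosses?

Report a 74 bp deletion. I would doubt the position if the fish might carry unrepresented DNA whose reads had landed on a repeat, typically leaving short anchors or unmatched tails. Yours bridge the whole change, with every base placed in single-copy flanks, so the straightforward reading holds. Take the coordinates from the split alignments and annotate a frameshift if all 74 bases are coding. For crosses, amplify about 300 bp around the site and resolve the two alleles on agarose. A rescue experiment can then test whether it shortens the fins.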